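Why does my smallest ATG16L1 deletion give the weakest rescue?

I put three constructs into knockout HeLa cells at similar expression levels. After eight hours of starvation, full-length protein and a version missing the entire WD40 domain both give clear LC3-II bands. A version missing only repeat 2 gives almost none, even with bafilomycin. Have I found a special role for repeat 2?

Probably not. Removing any one repeat breaks the seven-bladed propeller and essentially abolishes lipidation. The remnant can prevent FIP200 binding even though that site survives. Co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after starvation. Losing either of the first two while keeping ATG5 suggests faulty recruitment.

Your eight-hour endpoint may also flatter the whole-domain deletion, which can start hours late and suppress basal turnover. Add one- and three-hour samples, and compare long-lived protein degradation across untreated lines. Results differ between labs, so verify this in your cells.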